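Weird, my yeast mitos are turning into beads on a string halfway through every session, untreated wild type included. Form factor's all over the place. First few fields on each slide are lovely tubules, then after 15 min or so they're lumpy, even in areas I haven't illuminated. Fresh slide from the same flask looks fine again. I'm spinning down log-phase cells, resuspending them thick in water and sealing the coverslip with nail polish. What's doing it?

Your cells are most likely running out of oxygen. A thick yeast suspension under a sealed coverslip uses it up within minutes, and in water there's no glucose to ferment as a backup, so energy levels fall and the tubules bead. That fits a slide-wide change that a fresh mount resets, and the unilluminated fields rule out phototoxicity as the main cause. Starvation and the osmotic shift into water may contribute, and solvent from the nail polish is the other real suspect.

I'd switch to an open glass-bottom dish. Coat it with concanavalin A at 1 to 2 mg/ml for about 10 minutes, rinse, and add cells straight from the culture at an OD600 of around 0.3 to 0.5. Let them settle for 5 to 10 minutes, wash off loose cells and cover with synthetic complete medium containing the same carbon source, at growth temperature. Avoid YPD for imaging because it autofluoresces. This also gives you well-populated fields without centrifuging.

To confirm the cause, make four slides: your usual prep, thick cells in medium with polish, tenfold diluted cells in medium with polish, and thick cells in medium sealed with VALAP. Image fresh fields at 0, 10, 20 and 30 minutes. Rescue by medium alone implicates the water, rescue by dilution points to oxygen or nutrient depletion, and rescue by VALAP points to solvent. For an even quicker clue, look beside a trapped air bubble on a slide that has gone bad. Tubules surviving there strongly suggest oxygen.

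If you have to use slides, put a sparse suspension on a 1.5 to 2% agarose pad made in medium, skip the polish, and remount every 10 minutes until you've shown that wild-type form factor stays flat for longer.

For the data you already have, plot form factor against time since mounting and apply one early cutoff to every strain. Repeat any comparison where one group consistently sat longer before imaging.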